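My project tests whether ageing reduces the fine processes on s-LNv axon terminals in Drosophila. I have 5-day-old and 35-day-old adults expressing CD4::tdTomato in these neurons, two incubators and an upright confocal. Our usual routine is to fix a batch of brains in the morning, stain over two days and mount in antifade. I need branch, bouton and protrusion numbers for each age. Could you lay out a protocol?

Image native tdTomato in unfixed brains immediately after dissection. The many thin filopodia on living s-LNv boutons are lost during fixation, although the arbor still looks well preserved. Your routine would undercount them and could erase an age difference. Antibody amplification cannot restore them, and you should not assume that stronger or quicker fixation would help.

1. Give both ages the same reporter, copy number and temperature. Membrane labels reveal thin processes but may affect remodelling, and so may temperature.
2. Run a pilot with repeated stacks. Note when beading, swelling or lasting changes in counts begin, and keep later imaging within that limit.
3. Alternate young and old flies within one narrow circadian window. Spread sessions over several days, or offset the incubators' light cycles and house both ages in each.
4. Dissect brains singly in physiological saline without tugging the dorsal surface. Leave out fixative, detergent and antifade.
5. Settle each brain in saline on poly-lysine-coated glass, with the posterior face towards the lens. Rest any coverslip on spacers.
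6. Take fast stacks at low laser power, preferably with a high-aperture water-immersion objective. Log the time since dissection. Finishing within about 15 minutes is a starting point rather than a validated cutoff.
7. Score branches, boutons and filopodia separately, automatically or blind to age. Report filopodia per bouton and per terminal, using brains as replicates.
8. Check that counts follow neither imaging delay nor reporter brightness. Confirm important arbor shape differences with a cytosolic label, which may show the thinnest processes poorly.

Batch fixation is still suitable for gross spread and complexity. To test a fixative for protrusions, image the same terminals before and after treatment and calculate retention = fixed count / live count at both ages, since losses may differ. The evidence does not show that every fixative fails, and explants may differ from brains in intact flies.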